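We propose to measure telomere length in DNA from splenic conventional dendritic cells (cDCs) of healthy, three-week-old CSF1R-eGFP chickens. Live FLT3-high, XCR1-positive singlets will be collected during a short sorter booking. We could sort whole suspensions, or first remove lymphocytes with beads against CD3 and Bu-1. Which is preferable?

Review: Extra handling might activate the cells, but brief activation won't change telomere length. The weightier question is whether a preliminary selection retains every kind of cDC, since a tool with uneven reach leaves part of a population unrepresented. In mouse retina, for instance, Rx-cre deletes genes patchily outside the nasal side, so an essential gene can seem partly dispensable.

Selecting these birds' cells by eGFP would be similarly incomplete, since about a fifth of splenic cDCs show little or none despite normal surface CSF1R. That loss, however, requires a step that depends on the transgene, and this proposal has none. Green and non-green cDCs both lack CD3 and Bu-1. Use the beads to save sorter time, then collect the FLT3-high, XCR1-positive cells as planned.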